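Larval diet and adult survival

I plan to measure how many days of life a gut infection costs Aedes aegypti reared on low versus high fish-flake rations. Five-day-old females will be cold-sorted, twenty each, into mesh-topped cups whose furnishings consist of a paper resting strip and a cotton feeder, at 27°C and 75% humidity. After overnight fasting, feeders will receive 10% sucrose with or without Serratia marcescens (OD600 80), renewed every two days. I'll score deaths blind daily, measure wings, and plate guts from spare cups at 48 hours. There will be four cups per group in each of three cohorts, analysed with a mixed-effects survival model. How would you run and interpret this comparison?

Days of life lost can be assigned to infection only if the bacterial meal does not also deprive the mosquitoes of food or water. Cold sorting and overnight fasting are shared with the controls and are unlikely to explain a large treatment effect alone. Wing measurements will confirm that the rations changed body size, while gut plating will show that live bacteria were acquired.

Neither measurement shows whether females keep drinking enough. Each cup has one feeder, so treated females must obtain all their sugar and water from a very dense bacterial suspension for life. At OD600 80, there are roughly tens of billions of cells per millilitre. Serratia metabolizes sucrose, and over two days at 27°C it could deplete the sugar, accumulate fermentation products and foul the cotton. Females may avoid this mixture or gain less from it, while controls have clean sucrose. Humidity of 75% slows dehydration but does not replace drinking, and each renewal restores the same problem.

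This matters particularly because poorly fed larvae yield smaller adults with fewer reserves. Those females would probably die sooner under deprivation, producing exactly the expected interaction between diet and infection. Guts would be culture-positive, controls would live well, and the cohorts would agree. Heat-killed bacteria would not settle the matter because they do not ferment the meal, and a water wick would leave the sugar problem untouched.

The risk of confusing deprivation with infection is substantial, though its size is uncertain, and it justifies two changes. Limit exposure to one freshly prepared meal offered for several hours, then maintain every group on clean sucrose. Also add food dye to both infectious and control meals, enrolling only visibly fed females. If the planned 48-hour plating confirms persistence, the survival difference within each ration can be read with reasonable confidence as the cost of that infection.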